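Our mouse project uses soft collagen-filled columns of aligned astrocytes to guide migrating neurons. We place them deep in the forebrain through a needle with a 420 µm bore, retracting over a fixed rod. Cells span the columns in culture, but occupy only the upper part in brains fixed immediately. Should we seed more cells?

Such images can arise when brain enters the descending needle and rams the column's contents upward before release. Extra cells would not prevent that. Cover the loaded needle with close-fitting sterile tubing, its end heat-sealed, trimmed to 0.5 mm and slit lengthwise three times. At depth, immobilise the needle and pull the tubing up to split the seal, then retract both over the fixed rod. This widens the track and rests on limited rat observations, so rehearse in gel and repeat your immediate imaging in mice.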